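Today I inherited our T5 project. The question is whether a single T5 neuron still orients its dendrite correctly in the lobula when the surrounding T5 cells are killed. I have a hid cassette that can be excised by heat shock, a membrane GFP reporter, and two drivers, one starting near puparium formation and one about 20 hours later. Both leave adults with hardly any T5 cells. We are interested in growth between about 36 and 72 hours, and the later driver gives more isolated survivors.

Most people would take the later driver, since it starts before growth and gives more cells to trace. But dying and being cleared can take days. About half the neighbors' membrane signal might remain as growth ends, so a normally oriented dendrite could simply have followed the usual contacts. That fraction is a rough guide from T4, and I need to check it in T5.

I will image both drivers, with and without hid, at 36, 54 and 72 hours and in adults. At a fixed lobula region and depth, each brain gives R = mean GFP / mean neuropil counterstain. Loss at each age is 1 − mean R(ablated) / mean R(control), with controls of that age.

I will favor whichever driver leaves less during growth, provided layers and input targeting stay normal, even if survivors are scarcer. My heat shock must fall after the cells emerge and before the driver activates. Then I will compare orientation between drivers, remembering that their strengths may differ too. If it is unchanged, I can claim independence only for the hours when neighbors were largely gone.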